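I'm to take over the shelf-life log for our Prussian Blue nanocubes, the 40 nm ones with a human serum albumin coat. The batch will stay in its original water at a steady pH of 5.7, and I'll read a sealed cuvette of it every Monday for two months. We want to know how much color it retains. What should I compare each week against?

Day one seems the natural choice. Would anything change the band without harming the pigment? A move into pH 7.4 phosphate would, because a reversible acid-base shift takes about a fifth off the peak in seconds, and I'd then need a baseline in that buffer. But my particles stay in the same water at the same pH throughout, so no such step enters the record. I'll keep the wavelength fixed near 710 nm and log 100 × each Monday's absorbance / the first absorbance in water.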